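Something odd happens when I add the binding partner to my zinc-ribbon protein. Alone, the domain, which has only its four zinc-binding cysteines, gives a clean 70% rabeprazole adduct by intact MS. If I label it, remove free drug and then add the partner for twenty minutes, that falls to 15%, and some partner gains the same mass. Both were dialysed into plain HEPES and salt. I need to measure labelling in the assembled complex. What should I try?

The disulfide-linked rabeprazole is probably transferring to a free cysteine on the partner, which needs no added reductant.

1. Cap the partner with 1 to 2 mM N-ethylmaleimide (NEM) for 30 minutes at pH 7, desalt, and check that it still binds. Repeat your experiment, expecting the adduct to stay near 70%.
2. Assemble the complex with capped partner, then add rabeprazole and NEM together, alongside the domain alone. Zinc-bound cysteines largely resist NEM yet still capture drug, while any freed during labelling get capped before they can strip it. Start near a 100-fold excess of NEM over protein. Too much destroys zinc sites and skews your percentage, so check that NEM alone leaves the domain mostly unmodified (125 Da per cap).
3. Quench samples at 1, 5 and 10 minutes in 1% formic acid and run them promptly, since acid slows exchange. Remove free drug first by rapid spin desalting, because acid activates it.

If capping disrupts binding, mutate the partner's exposed cysteines to serine. Keep an untreated partner control without NEM, since transfer may be what really happens in the native complex.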